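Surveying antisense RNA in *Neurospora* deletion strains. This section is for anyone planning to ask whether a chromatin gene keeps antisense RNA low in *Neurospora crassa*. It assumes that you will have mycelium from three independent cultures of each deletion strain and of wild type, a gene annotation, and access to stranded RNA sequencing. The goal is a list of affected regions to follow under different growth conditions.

1. Begin with wild type and your most important deletion. Split each DNase-treated RNA between your intended stranded poly(A)-selection and rRNA-depletion kits. In bloodstream-form *Trypanosoma brucei* Lister 427, only selection detects the antisense peaks after DNA base J loss, and only depletion detects the broad rise after histone variant H4v loss. Whether *Neurospora* shares this discrepancy needs checking, because one kit would then leave affected regions off your list.
2. Count strands separately in 5 kb windows at 1 kb steps, assigning antisense gene by gene, since neighbours can point opposite ways.
3. Convert to reads per million mapped reads and divide deletion by wild type within each kit, so that kit baselines aren't mistaken for genetic effects.
4. Plot ratios against gene boundaries, scoring peaks and broad rises separately, because peak searches overlook even increases.
5. Keep both kits if their profiles differ beyond replicate variation. Record two flat profiles as no detectable antisense change. Follow matching changes with one kit.
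6. Agreement in one strain need not carry over, so start every new deletion with both kits.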